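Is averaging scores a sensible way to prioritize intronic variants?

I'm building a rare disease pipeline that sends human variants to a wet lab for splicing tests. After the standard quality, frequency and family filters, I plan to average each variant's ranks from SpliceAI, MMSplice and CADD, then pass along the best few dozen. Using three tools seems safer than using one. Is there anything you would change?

Add a route that bypasses those scores. All three tools can undercall branchpoint disruption, so averaging preserves their shared blind spot. A real branchpoint variant can even get zero from SpliceAI, which means that relaxing thresholds won't fully help.

Intersect your filtered calls with both measured and predicted branchpoints, or use BPHunter with a minimum of 3 out of 10. You want substitutions and deletions that reach the branchpoint or either of the two bases upstream, in transcript orientation. Rank these among themselves. The best bets remove the motif or alter the branchpoint or −2, above all when the intron has no other branchpoint.

Then write another check for variants introducing an acceptor dinucleotide between the branchpoint and the existing acceptor. Keep those even when the new site looks feeble.

Send the wet lab three lists, with capacity for each based on segregation and clinical fit. Your original ranking still serves for pseudoexons and other defects. Many candidates will test negative, and the extra yield isn't well established, so verify that published variants of both added classes survive your code.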